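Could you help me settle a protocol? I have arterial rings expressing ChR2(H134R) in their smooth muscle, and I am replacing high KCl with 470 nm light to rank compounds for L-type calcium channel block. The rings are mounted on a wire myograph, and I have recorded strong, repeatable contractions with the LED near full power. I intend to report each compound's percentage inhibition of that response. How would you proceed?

Choose the intensity first. Bright light apparently admits enough calcium through ChR2 to contract rings despite complete L-type block, so good blockers will look weak.

Record seven-minute plateaus from 0.01 to 7 mW/mm², sampling densely below 0.2. Repeat in 1 µM nifedipine, checking that it nearly abolishes KCl contraction. Fit both curves and calculate 1 − T(nifedipine)/T(control), where T is tension. Screen fresh rings below the highest intensity giving about 95% block, accepting smaller contractions. ChR2 also conducts protons and can alkalinize cells, so verify stable intracellular pH before exceeding 0.1 mW/mm².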